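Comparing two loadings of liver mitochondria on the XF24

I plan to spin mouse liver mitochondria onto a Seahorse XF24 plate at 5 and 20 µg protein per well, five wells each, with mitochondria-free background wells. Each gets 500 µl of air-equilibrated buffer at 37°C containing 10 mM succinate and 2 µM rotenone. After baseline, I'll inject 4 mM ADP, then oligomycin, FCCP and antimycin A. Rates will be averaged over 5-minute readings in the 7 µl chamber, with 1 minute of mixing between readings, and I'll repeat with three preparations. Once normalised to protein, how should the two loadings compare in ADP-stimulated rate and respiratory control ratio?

Let's start with the oxygen budget. At roughly 200 µM, our 7 µl chamber holds 1.4 nmol of O2. Taking a rough ADP-stimulated rate of 150 pmol/min/µg, 20 µg would consume that in about 30 seconds, and 5 µg in two minutes. We are reading for five.

The polystyrene also stores and releases oxygen, and some leaks in around the probe. That helps substantially at 5 µg, but cannot sustain 3,000 pmol/min at 20 µg. Software can correct for diffusion, but cannot recover respiration that never happened. One minute of mixing probably won't fully reoxygenate those wells either.

Could we run out of anything else? The chamber holds 28 nmol of ADP and 70 nmol of succinate, both ample, assuming the buffer supplies phosphate. Plastic and membranes soak up rotenone, oligomycin and FCCP, but 2 µM rotenone remains an excess. A shifted FCCP optimum cannot affect our earlier ADP reading.

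So we should expect the 20 µg wells to show a much lower ADP-stimulated rate per µg and a lower respiratory control ratio. Oxygen shortage clips the fast ADP rate more than the slow oligomycin rate, making equally healthy mitochondria look poorly coupled. Even 5 µg may be underestimated over five minutes. We should load about 2.5 to 5 µg, shorten readings to about two minutes, mix longer, and check that the raw oxygen traces stay well above zero and recover between readings.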